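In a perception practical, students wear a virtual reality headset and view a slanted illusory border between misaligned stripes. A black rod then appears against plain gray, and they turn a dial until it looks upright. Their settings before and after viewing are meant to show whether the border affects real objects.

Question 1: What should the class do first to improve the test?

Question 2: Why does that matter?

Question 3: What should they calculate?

Answer 1: Put stripes behind the rod, copying the adapting stripes' direction, thickness, spacing and brightness, but aligning them so that the border disappears.

Answer 2: Tilt aftereffects depend partly on how alike the two backgrounds are. Switching to gray, even equally bright gray, can conceal transfer, so unchanged dial settings would not prove separate mechanisms.

Answer 3: They should subtract the mean unadapted setting from the mean adapted setting separately for matching stripes, perpendicular stripes and gray. Comparing each student's shifts shows how much matching matters in this headset.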